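How can a working drug appear inert? Briefly inflate an isolated mouse colon, and its sensory nerves fire equally well with or without a blocker of the peptide substance P. Inflate it longer and harder, and the blocker reduces firing, probably because the peptide is now released. A contribution shows only when the test recruits it.

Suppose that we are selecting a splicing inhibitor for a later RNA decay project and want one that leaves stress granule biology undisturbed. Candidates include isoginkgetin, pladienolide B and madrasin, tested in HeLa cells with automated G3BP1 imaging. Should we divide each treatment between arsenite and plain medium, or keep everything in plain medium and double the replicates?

The second option would certify a function without exercising it, which makes impairment easy to overlook.

| Colon | Cells |
|---|---|
| Brief inflation | Plain medium |
| Prolonged inflation | Arsenite |
| Peptide blocker | Splicing inhibitor |
| Peptide-dependent firing | Granule assembly |

Extra replicates would only measure a near-zero baseline more precisely, and a strong suppressor could be selected as harmless.

Divide the treatments, adding 0.25 mM arsenite for the final 30 minutes. Isoginkgetin (100 μM, four hours) and pladienolide B (0.5 μM, 24 hours) then almost abolish granules, so neither qualifies. Madrasin raises a problem with no counterpart in the colon: it induces G3BP1, TIA1 and poly(A) puncta that lack eIF3b, eIF4B and RPS6 and resist cycloheximide and ISRIB. Include those markers, especially RPS6, which stays absent even when arsenite recruits the other two, so that its puncta are not credited as normal assembly.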